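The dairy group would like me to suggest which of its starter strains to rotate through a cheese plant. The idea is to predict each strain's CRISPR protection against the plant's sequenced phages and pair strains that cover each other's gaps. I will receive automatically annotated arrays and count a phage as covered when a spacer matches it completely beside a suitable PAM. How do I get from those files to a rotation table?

Every cell of that table depends on the spacer boundaries, so I'll settle those first. An annotation can leave about eight repeat bases attached to each spacer. That is a fact for one group of short arrays from Leptospira interrogans serovar Lai in CRISPRCasdb. I have no frequency for starter cultures, so I'll examine all their arrays, long ones included.

Such an error would threaten both of my criteria. The phage has no reason to match the stray bases, so a real target could fail the complete-match rule. If they sat on the PAM side, I would also look for the motif in the wrong place. I could end up dropping a well-protected strain. Local alignment might clip them, but my rule doesn't allow clipping.

1. I'll sort the spacers by repeat family and keep one copy of each. Related starters share whole spacers, and those copies would give misleadingly similar ends.
2. I'll turn them all the same way and stack them against each end in turn. This is the deciding check, because neighboring arrays can agree on a repeat and all be wrong.
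3. I'll compare each repeat with a characterized relative, forward and reverse-complemented. For families with just one or two spacers, I'll rely on this comparison.
4. Where nearly all spacers carry one terminal block, especially one that finishes the relative's repeat, I'll shift it into the adjoining repeat. One outermost repeat gets no block, so I'll extend it by the same length into the flanking DNA.
5. Where the repeat is complete and the ends vary, or share just one base, I'll change nothing.

My reason for correcting is to recover the whole repeat, since a side-by-side test of search performance is still lacking. With the boundaries settled, I'll search the phages, read the PAMs beside those boundaries, and build the rotation from the resulting matches.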